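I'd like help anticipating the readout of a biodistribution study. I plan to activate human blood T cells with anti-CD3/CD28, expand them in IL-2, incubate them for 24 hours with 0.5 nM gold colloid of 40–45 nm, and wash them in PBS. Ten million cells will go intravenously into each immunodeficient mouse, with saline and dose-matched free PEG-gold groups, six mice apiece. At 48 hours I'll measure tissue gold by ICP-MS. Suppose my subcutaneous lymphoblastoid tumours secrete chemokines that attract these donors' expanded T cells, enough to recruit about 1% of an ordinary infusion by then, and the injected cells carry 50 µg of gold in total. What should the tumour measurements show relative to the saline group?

The tumours should contain clearly more gold than those in the saline group, roughly 0.5 µg each if there is one tumour per mouse. That is 1% of the injected 50 µg, carried by about 100,000 cells. For a tumour weighing 0.2–0.5 g, it corresponds to roughly 1–2.5 µg/g.

That estimate assumes loaded cells travel like ordinary ones, so it is fair to ask whether the gold would kill them or slow their migration. Your load is 5 pg per cell, or roughly 6,000 particles, occupying around a thousandth of the cell's volume or less. Gold of this size is chemically quite inert and sits mainly in endosomes, and activated T cells should tolerate this modest exposure with their viability and chemotaxis largely intact. Loading would also have to abolish nearly all recruitment to erase the difference from saline. Even a halving would leave about 250 ng per tumour.

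Tissue has essentially no natural gold, so saline tumours should read at or near the blank. ICP-MS can quantify low nanogram amounts in a tissue digest, putting your expected signal roughly a hundredfold or more above that floor. Six mice per group should be ample, despite variation in tumour size and recruitment.

Most of the remaining gold should be in the liver, spleen and lungs. Report the tumour values both as µg/g and as percentage of injected dose, expecting around 1%.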